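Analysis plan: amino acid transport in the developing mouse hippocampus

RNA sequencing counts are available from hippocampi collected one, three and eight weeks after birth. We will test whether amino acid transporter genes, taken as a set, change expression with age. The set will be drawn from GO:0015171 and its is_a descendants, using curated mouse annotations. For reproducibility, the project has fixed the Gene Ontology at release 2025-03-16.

The hippocampus is rich in ionotropic glutamate receptors, and the chosen release wrongly classes their activity (GO:0004970) as amino acid transport. These receptors admit inorganic ions in response to glutamate. Synapse maturation could thus masquerade as a change in transport. Filtering by evidence cannot prevent this, since the receptor annotations themselves are sound.

**Term review.** Before testing expression, we will tabulate every contributing term, its definition and its directly annotated genes. A term will qualify only if it entails an amino acid crossing a membrane. Failures will be traced toward the root to identify the faulty link.

**Set construction.** Allowed terms will equal the root and its descendants, minus GO:0004970, other misplaced terms and all their descendants. Genes will need at least one valid direct annotation to an allowed term. We will not use packaged gene sets, which may have inherited the error.

**Verification.** We will inspect family membership to confirm that AMPA, NMDA and kainate receptor subunits are absent while true glutamate transporters, such as Slc1a2, remain. Outlier screening alone could miss receptors that cluster together. The set will then be frozen and tested against age.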